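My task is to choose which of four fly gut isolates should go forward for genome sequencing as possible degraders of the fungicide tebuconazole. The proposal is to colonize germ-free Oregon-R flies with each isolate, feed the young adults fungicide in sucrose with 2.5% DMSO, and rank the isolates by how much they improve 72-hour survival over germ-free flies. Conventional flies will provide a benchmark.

Every score depends on the germ-free baseline, and this vehicle damages it. Young germ-free Oregon-R adults on sucrose die from 2.5% DMSO alone, whereas conventional adults tolerate it. An apparent rescue could therefore have nothing to do with tebuconazole, and we might sequence the wrong organism.

I'll base the screen on 0.25% for all six conditions, adding 50 µL of 400× stock per 20 mL. Before that, each condition gets 72 hours on 0%, 0.25% and 2.5% in triplicate, making 54 vials. Provided that solvent-free survival is good, the most sensitive condition will set the level for all.

The colonized flies can't borrow anyone else's controls. Over 30 days on solid food with 0.25% DMSO, flies given a heavy inoculum of Acetobacter tropicalis fare worse than those left germ-free, though the solvent's part in that is unproven.

Each isolate will have its own vehicle and solvent-free vials. I'll calculate the survival lost to fungicide relative to the matching vehicle, and shortlist isolates whose flies lose clearly less than germ-free flies do.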